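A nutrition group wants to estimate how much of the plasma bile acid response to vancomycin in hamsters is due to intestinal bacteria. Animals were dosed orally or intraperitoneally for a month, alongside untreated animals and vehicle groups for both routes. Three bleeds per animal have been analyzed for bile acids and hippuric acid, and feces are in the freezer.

Start with y = log10(value / concurrent untreated median). A model with fixed treatment and day effects and a random animal effect gives each route's contrast against its vehicle. Suppose systemic effects S and microbial effects M add on this scale:

D(oral) = S(oral) + M(oral)

D(injected) = S(injected) + M(injected)

Even granting equal systemic terms, which is doubtful for a poorly absorbed drug, subtraction leaves M(oral) − M(injected). This equals the desired quantity only when M(injected) is zero.

Renal elimination cannot guarantee that, since a small fraction reaching the intestine may inhibit bacteria. In rats, repeated intraperitoneal vancomycin tends to depress secondary bile acids and hippuric acid. If M(injected) were half of M(oral), subtraction would halve the answer.

It follows that you should withhold subtraction when the routes' t-value profiles cluster together and several secondary bile acids remain depressed. Hippuric acid cannot isolate M, because host conjugation and kidney function contribute to S. Rising taurine-conjugated primary bile acids support gut exposure, but unchanged levels do not make M zero.

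Hamsters need their own verification, so measure drug and community composition in the frozen feces.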